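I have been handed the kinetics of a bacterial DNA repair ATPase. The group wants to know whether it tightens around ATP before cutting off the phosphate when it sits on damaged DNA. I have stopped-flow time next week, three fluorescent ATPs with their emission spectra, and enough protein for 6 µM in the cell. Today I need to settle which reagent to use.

The spectra cannot settle this. If tightening limits cleavage, escaping diphosphate will dim at the rate that tightening brightens, and I could see nothing. Above all, I need a diphosphate Kd well below 6 µM.

I will measure all three diphosphates against protein on DNA, fit kobs = kon[diphosphate] + koff, verify koff with an unlabeled ADP chase, and take koff/kon. Retention is about 6/(6 + Kd), so 0.6 µM would keep nine-tenths, while 18 µM would keep a quarter.

The tightest wins, as long as its triphosphate gets cleaved and binds several times faster than the next step. I will use 1 µM nucleotide with saturating DNA and compare my endpoint with a diphosphate-only mix.

Quench-flow and a phosphate sensor may both match the slow phase, leaving the order unknown. I therefore need ATPγS with that label, checked for negligible cleavage. A phase that persists, plateaus in rate with protein, and survives with one label isomer would support tightening first.

If every product binds weakly, I must model release, and I cannot read silence as absence.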